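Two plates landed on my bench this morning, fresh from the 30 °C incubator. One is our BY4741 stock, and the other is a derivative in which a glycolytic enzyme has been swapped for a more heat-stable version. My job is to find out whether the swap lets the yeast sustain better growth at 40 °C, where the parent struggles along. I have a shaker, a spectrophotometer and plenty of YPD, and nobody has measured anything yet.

I could have a growth curve by the day after tomorrow, but a tie would tell me very little. Cells fresh from 30 °C can take a day or two to reveal a difference in heat tolerance. Perhaps they coast on proteins and membranes they already have, though that is unproven. I need many doublings in the heat, so I will book the shaker for at least a week.

Tonight I will start five colonies of each strain at 30 °C. Tomorrow each goes into its own 20 mL of YPD at OD600 0.1, at 200 rpm and 40 °C, held within half a degree. At the same hour every day I will read all ten and reset them to 0.1. A reading of 2.0, for instance, would mean 1 mL of culture into 19 mL of fresh medium.

I am committing to seven passages even if the early ones overlap, and to more if either strain's plot is still sloping. I am also fixing the test now: a two-sided Welch's t-test on each lineage's mean 24-hour density over the last three passages. I will believe a lead that shows up day after day across the lineages.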